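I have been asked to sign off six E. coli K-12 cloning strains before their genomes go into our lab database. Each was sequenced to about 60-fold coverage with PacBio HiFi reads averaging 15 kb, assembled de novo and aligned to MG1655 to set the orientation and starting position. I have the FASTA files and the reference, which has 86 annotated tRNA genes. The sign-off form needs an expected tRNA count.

Is there any reason to aim below the reference? There would be with unpaired reads of a few hundred bases, where tandem arrays and rRNA operons break contigs and drop out, taking about half the tRNAs with them. But these reads average 15 kb and easily span both kinds of locus, so that cause is absent. I will enter about 86, run the same predictor on MG1655 and the six assemblies, and expect close agreement. Any clear shortfall gets the usual check by alignment to the reference.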